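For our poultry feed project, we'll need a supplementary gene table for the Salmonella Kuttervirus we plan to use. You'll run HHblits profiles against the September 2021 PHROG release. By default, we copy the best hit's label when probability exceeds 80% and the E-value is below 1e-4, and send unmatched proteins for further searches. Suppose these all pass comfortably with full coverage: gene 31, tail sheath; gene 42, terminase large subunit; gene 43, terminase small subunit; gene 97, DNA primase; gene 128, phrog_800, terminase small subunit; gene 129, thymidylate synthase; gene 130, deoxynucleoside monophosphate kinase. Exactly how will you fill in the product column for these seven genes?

All seven hits pass, so weak or partial alignments are not our concern. But those scores establish membership of a family, and say nothing about whether the family was named correctly. We could follow the rule perfectly and still copy a database error, so we should read the labels together.

Genes 31 and 97 are unremarkable, since a contractile-tailed phage of this kind should have a sheath and a primase. Genes 42 and 43 form the expected adjacent pair of terminase subunits. Gene 128 then gives us a second small subunit, far from the large one and beside two nucleotide metabolism genes. We expect only one, and gene 43 has much the better context. A duplication is possible, but a mislabelled family is more plausible, and repeating the search against the same release would just repeat the label.

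The neighbourhood suggests an alternative. Kutterviruses carry hypermodified thymidines, and from memory, their modification genes include some near the thymidylate synthase homologue. Gene 128 could belong to that pathway, but this is a guess, and we cannot name an enzyme from position alone. The same biology means gene 129 may really be a dUMP hydroxymethylase, so family-level wording is safer there. Gene 130's label is already broad enough to cover a modified substrate.

We will enter “tail sheath protein” for gene 31, “terminase large subunit” for 42, “terminase small subunit” for 43, “DNA primase” for 97, “hypothetical protein” for 128, “thymidylate synthase family protein” for 129 and “deoxynucleoside monophosphate kinase” for 130. Copying the label for gene 128 would very likely publish a false function, so we will record its phrog_800 hit and our reason for overriding it in a note, and send it for further searches with the unmatched proteins.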